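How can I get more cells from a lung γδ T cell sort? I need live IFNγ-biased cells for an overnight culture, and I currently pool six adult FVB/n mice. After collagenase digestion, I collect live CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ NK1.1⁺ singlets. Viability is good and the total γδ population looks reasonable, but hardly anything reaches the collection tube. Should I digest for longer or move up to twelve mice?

Before changing either, remove the NK1.1 requirement and collect the whole CD27⁺ gate, set against a fluorescence-minus-one control.

Pairing those markers comes from C57BL/6J work, where both point to IFNγ-biased cells. FVB/n mice express NK1.1 preferentially on the CD27⁻, IL-17-biased side, especially on lung Vγ6⁺ cells. Your final gate therefore throws away scarce CD27⁺ cells and may concentrate any Vγ6⁺ cells that slipped across the boundary.

You will still need to pool. Expect around 5,000 sorted γδ T cells per lung, with only a minority carrying CD27. Add PD-1 to the panel and make sure that CD3-bright, PD-1-high events are rare in what you collect, since they suggest Vγ6⁺ contamination.

The strain data are sparse, and neither NK1.1 fraction within the FVB/n CD27⁺ gate is known to secrete more IFNγ. You can test this by giving both fractions, plus CD27⁻ cells, PMA, ionomycin and brefeldin A for three hours, then staining for IFNγ and IL-17A. Restore the gate only if it buys enough purity to justify the loss.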